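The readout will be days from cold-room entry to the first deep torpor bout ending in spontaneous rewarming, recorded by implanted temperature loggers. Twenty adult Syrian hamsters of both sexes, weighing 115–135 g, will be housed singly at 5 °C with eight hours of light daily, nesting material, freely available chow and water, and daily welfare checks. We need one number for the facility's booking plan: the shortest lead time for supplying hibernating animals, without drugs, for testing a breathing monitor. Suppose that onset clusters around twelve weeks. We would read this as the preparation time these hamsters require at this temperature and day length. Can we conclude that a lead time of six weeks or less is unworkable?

To rule out six weeks, we'd need the loggers to catch the first bout, the early animals to be well beyond six weeks, and the wait to be something husbandry can't shorten. Implanted loggers should hardly miss deep torpor, and twenty animals clustered near twelve weeks would make six an unreliable booking under this regime. Sex or starting weight might shift onset, but we'd see that in the spread.

The third condition is only there because we've called the delay "preparation time". What we actually record is when a hamster chooses to enter torpor, which may be well after it becomes able to. Cold and short days do drive slow seasonal changes, but torpor also saves energy, and these animals can pay their heating bill with unlimited chow. A hamster that needs twelve weeks and one that could manage at four but stays warm while well fed would give us the same trace.

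Could food really matter that much? Syrian hamsters depend on stored food through winter, so I wouldn't assume restriction helps, and a shortage might produce hypothermia they can't reverse. Still, energy balance is a plausible trigger, it can be changed without drugs at the same temperature and day length, and nothing here tests it. Our requirement for spontaneous rewarming would separate useful torpor from collapse.

So no, twelve weeks would be the lead time with free feeding, and it wouldn't show that six is unworkable. Since we need the shortest time, I'd randomise the twenty, balanced for sex and weight, between free feeding and a veterinarian-approved restricted ration, with predefined weight-loss and rewarming rescue limits. Then we'd book from whichever regime safely supplies enough hibernating animals sooner.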